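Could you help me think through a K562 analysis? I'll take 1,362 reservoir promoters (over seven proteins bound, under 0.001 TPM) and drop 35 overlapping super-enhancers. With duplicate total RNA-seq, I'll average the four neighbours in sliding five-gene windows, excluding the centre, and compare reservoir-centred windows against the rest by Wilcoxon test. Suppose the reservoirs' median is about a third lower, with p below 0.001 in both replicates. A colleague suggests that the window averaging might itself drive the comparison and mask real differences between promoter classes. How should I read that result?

Averaging four neighbours gives each promoter a summary of its surroundings, and excluding the centre stops the reservoir's own near-zero expression from pulling that summary down. For the averaging to create the difference, it would have to treat reservoir windows differently, but the same calculation applies to both groups.

It can blur an effect confined to one neighbour, and overlapping windows share genes, so some comparison windows contain reservoirs and their neighbours. Both tend to shrink a contrast. That would matter if you had found nothing, whereas here a sizeable difference has survived the smoothing. The overlap also makes the Wilcoxon p-value somewhat optimistic, but with 1,327 reservoirs, a shift of a third is unlikely to hinge on that, and the duplicates show that the measurement is reproducible.

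Read the result as it stands: in K562, reservoir promoters outside super-enhancers lie in neighbourhoods whose median expression is about a third lower than that around other promoters.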